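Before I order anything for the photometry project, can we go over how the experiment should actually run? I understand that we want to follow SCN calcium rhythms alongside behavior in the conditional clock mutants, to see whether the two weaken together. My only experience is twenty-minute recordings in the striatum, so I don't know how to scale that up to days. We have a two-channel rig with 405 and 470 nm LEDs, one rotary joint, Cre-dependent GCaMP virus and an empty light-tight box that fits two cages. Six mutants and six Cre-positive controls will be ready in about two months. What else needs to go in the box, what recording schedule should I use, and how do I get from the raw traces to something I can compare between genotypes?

Sample briefly around the clock, starting with 30 seconds every 10 minutes for three days in LD and seven in DD. Use roughly 10 to 30 µW at the tip and never change power or gain midway.

One rotary joint means one mouse at a time, so twelve take at least four months. A second halves that, but check whether your two channels mean two animals or just two wavelengths.

- Add timed lighting, ventilation, infrared motion sensors, a light and temperature logger, and tether-compatible cages. Use opaque, prebleached patch cords and black cement, since escaping light can shift the clock.
- Allow three to four weeks for expression and several days for tether habituation. Pilot a spare Cre-positive mouse now, then alternate genotypes.
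- Drop each burst's first few seconds, subtract background and take the median 470/405 ratio, checking that 405 is not itself strongly rhythmic. Detrend with a 24-hour moving average. Avoid the per-session baselines or z-scores used in striatum, which erase the rhythm.
- Compare period, rhythm strength and calcium phase relative to activity, with one value per mouse over the same DD days. Plot calcium against behavioral rhythm strength to see whether they weaken together. Raw amplitude depends heavily on expression.

Some conditional Bmal1 mutants lose wheel rhythms only after two to three weeks in DD, yet stay weakly rhythmic under motion sensors. Yours may differ, so follow a few untethered for four weeks in DD with your sensors, and move the photometry later if they fade late.

Confirm expression and fiber placement histologically in every mouse, because a missed SCN looks just like a flat mutant.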